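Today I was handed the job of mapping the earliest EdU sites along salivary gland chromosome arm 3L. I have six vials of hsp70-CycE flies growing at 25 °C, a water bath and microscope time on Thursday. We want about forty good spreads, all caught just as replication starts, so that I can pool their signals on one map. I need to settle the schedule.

Above all, I must set the bath to 35 °C for the 30-minute pulse. Habit says 37 °C, but that would make nuclei start late and straggle, probably because transcription recovers unevenly. I would be pooling different stages on one map.

Next, I need larvae on the verge of pupating. Their glands have mostly stopped endocycling but can manage another round, whereas younger ones would contribute their own S phases.

After the pulse, I'll leave them at room temperature for 70–90 minutes, dissect, give the glands eight minutes in 4 µM EdU in PBS, and fix straight away.

That window comes from SuUR animals grown at 18 °C, and its support is only qualitative, so mine could differ. Before Thursday I'll try 60, 70, 80, 90 and 100 minutes, with matched unheated siblings. I want the first point where almost every nucleus has bright spots in puffs and loose chromatin while compact bands stay dark. I'll also compare my 3L sites with naturally early nuclei before trusting the map.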